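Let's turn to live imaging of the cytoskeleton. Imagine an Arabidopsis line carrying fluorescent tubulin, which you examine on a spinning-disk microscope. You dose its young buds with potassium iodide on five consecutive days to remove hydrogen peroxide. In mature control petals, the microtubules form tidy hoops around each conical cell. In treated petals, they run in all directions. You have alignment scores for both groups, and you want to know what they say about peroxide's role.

A petal deprived of peroxide by days of iodide generally shows more superoxide signal. That may surprise you, because peroxide is made from superoxide. But peroxide also seems to hold its precursor in check, by a mechanism we don't know in petals. Your scrambled microtubules could therefore reflect either change, and alignment scores cannot tell you which.

So measure both. Treat plants without the reporter in parallel, keeping tubulin fluorescence out of your readings. At stage 14, give some petals half an hour in 40 micromolar dihydroethidium, or DHE, for superoxide. Give their siblings half an hour in 10 micromolar CM-H2DCFDA for peroxide, followed by three washes. Choose your DHE exposure on the iodide petals, or you may saturate the camera. Hold each dye's settings fixed, image the middle of the upper surface, subtract background and divide treated by mock.

Expect DHE above one and CM-H2DCFDA below one. Not every lab sees this, so test it at your dose. If it holds, your claim is that microtubule disorder accompanies a shifted balance of the two species.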